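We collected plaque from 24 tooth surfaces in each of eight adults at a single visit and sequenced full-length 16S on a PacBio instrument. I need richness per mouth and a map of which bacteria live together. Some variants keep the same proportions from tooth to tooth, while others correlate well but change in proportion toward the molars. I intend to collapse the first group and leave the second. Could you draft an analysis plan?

Ratios across teeth are as ambiguous as ratios across days. Different species built into the same plaque structure may keep fixed proportions. Meanwhile, variants sharing a chromosome may shift toward the molars if the strains there carry a different mix of copies. Your long reads still cover only one copy each.

1. Within each mouth, pick candidates from both groups that correlate in raw reads and relative abundance.
2. Assign them with a curated oral database and align each pair.
3. Most importantly, query whole genomes of both taxa and their relatives, recording each variant's best end-to-end hit per genome. One representative 16S per species will not do.
4. Collapse tightly correlated variants found exactly at distinct loci of one genome. Compare read and copy ratios, and look for teeth where either thrives alone.
5. Retain variants that match different taxa and differ far more than those genomes' own copies, however fixed their proportions.
6. Give richness with the remaining close pairs both joined and separate.

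Validation of these rules is limited, so sequence participants' isolates wherever a conclusion hangs on one pair.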